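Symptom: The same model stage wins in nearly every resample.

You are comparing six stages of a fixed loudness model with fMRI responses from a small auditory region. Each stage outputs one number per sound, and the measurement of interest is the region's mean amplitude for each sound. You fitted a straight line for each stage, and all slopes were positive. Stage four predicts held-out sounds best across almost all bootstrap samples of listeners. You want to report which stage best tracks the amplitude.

Report stage four, with its held-out accuracy and the usual bootstrap interval. Nothing here needs repair.

A consistent winner deserves more suspicion when the candidates are layers containing many units. Regression can then favour a few useful units and ignore the rest, while representational similarity analysis uses them all without reweighting. The two can prefer different layers, and resampling under either one will never expose that.

Your stages each supply a single number, so there are no units to reweight. The fit only sets a slope and an intercept. With one amplitude per sound, there is also no multivoxel pattern from which to compute correlation dissimilarities.

Finish in the ordinary way. Confirm that all stages used identical folds and that repeats of a sound stayed together. Resample listeners to obtain an interval on the difference between stage four and its closest rival, and quote accuracy from sounds that were not used to select it. State that this stage best tracks mean amplitude among the six tested, which does not establish that the region performs the same computation.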